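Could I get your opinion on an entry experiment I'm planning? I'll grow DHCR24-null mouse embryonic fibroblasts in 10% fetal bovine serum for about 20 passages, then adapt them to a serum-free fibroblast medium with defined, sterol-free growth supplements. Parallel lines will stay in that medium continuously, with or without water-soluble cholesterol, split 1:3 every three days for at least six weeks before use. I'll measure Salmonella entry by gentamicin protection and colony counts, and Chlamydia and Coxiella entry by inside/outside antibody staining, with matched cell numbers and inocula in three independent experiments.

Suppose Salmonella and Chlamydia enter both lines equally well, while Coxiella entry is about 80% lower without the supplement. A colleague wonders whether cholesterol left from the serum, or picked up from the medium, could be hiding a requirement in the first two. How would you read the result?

I'll start with how much serum cholesterol could remain. Six weeks of 1:3 splits is fourteen passages, or roughly a five-million-fold dilution. Starting from roughly ten billion molecules per cell, that leaves a few thousand, and without DHCR24 the cells cannot make more. Supporting membrane domains would take a substantial fraction of the original amount, so carryover falls short by orders of magnitude.

Could the medium replace it? A million new cells need roughly several micrograms of sterol. Trace contamination of a defined, sterol-free medium is very unlikely to supply that at every passage. The Coxiella difference also suggests that the two lines differ functionally.

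What the cells do retain is sterol, because they accumulate desmosterol, which can perform many of cholesterol's membrane functions. That limits the conclusion to cholesterol itself, but does not undermine it.

I would read the result as showing that Salmonella and Chlamydia do not need cholesterol to enter these fibroblasts, whereas efficient Coxiella entry depends on it, directly or through host receptors and signalling, in a way that desmosterol does not replace. Residual cholesterol is not a credible explanation for the first two, although they could still need a sterol of some kind.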